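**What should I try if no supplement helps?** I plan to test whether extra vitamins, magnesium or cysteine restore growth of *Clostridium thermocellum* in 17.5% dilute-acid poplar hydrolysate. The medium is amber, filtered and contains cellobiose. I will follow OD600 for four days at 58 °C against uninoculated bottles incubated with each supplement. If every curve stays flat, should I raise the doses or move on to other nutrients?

**Best answer.** Your instrument will be looking for a small signal in a material that contributes a signal of its own. Unless that contribution is measured in the sample itself, it gets mixed into the result. Calcium imaging has a similar difficulty: dimly labelled adrenal cells can seem to respond weakly, probably because their natural glow makes up most of the baseline by which responses are divided.

Your background is the amber liquor, and its danger is that it changes. Colour lost from a culture, but retained in the blank, cancels turbidity. You could abandon a supplement that works.

Both wild-type and tolerant *C. thermocellum* can lighten this hydrolysate, even to the point of negative readings. Flat curves would therefore leave growth unresolved, so repeat the same doses with a different measurement. Just after inoculation and at each later sampling, read the mixed culture against water. Centrifuge it, promptly read the supernatant at the same dilution and path length, and subtract. Look for a rise beyond replicate noise, and check flat or borderline bottles by cell counts before changing the recipe.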